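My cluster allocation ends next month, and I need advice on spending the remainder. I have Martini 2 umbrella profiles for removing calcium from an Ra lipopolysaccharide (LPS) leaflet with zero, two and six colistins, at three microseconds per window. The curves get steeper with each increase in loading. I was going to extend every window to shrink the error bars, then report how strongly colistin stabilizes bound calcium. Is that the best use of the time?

Longer runs might only make a misleading trend more precise. Calcium-poor LPS in Martini 2 can turn glassy, trapping its ions and water, and heavier colistin loading gets there with less calcium removed. That alone could produce your ordering, even if colistin really helps calcium leave.

Start with the files you have. From the third microsecond of every window, produce three time-averaged top views showing calcium, core beads and water among the headgroups. Look hardest at the water, which should blur unless it has frozen. Next, measure each lipid A phosphate's root mean square fluctuation about its mean position over those frames. Plot the average against calcium density, alongside the value for an unbiased membrane without colistin. A drop that coincides with spotty maps gives each loading's threshold.

Compare profiles only on the mobile side of all three thresholds. If nothing remains, or steepness tracks glassiness, report that these data cannot isolate displacement.

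Then spend the allocation on all-atom runs with and without colistin, repeating these diagnostics. Support for a reversed trend is still thin, so your own check matters.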